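A lung physician would naturally assume that a reference pooled across ancestries falls between the separate references. In the very old, it can exceed them all, making people's scores look worse. Probably the mix of ancestries changes with age, and the fitted curve mistakes that for ageing.

Now consider imaging a young pig's brain through a skull opening. Over months the bone remodels, and labelled sites near the outer edge can become hidden, suggesting that expression has failed. In each case, the thing being sampled can change underneath the comparison.

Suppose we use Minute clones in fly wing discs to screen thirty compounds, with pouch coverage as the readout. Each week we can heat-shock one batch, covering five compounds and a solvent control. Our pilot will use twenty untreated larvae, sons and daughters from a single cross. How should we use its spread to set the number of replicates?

Ask first whether every replicate will sample the same mixture. If unlike members enter in changing proportions, averages wander for reasons unrelated to treatment. Our sexes are the ancestry groups, and each handful of larvae is a new view through the skull. You couldn't deduce the direction from those stories, but Minute cells cover much less pouch in males, sometimes with barely any overlap. The pooled pilot will overstate the variance that we need to live with and demand too many discs. Meanwhile, female-rich samples will invite false hits.

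Happily, we can choose our mixture. Sex the larvae before dissection, run the pilot on females, and calculate replicates from their variance. Screen females too, including female controls each week, because coverage varies between batches even within a sex. For every hit, measure death at clone borders separately. It shows no detectable sex difference, and it can change without coverage following.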